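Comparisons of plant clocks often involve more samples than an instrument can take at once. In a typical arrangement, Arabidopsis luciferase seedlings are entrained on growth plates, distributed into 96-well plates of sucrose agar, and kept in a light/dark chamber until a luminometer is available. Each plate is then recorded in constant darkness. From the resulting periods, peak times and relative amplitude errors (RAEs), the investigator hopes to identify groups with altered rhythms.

The interval between loading and recording is itself a treatment. Although continued entrainment sounds harmless, successive cycles in wells can increase damping, scatter periods and make more traces impossible to fit. Phase slips by approximately an hour per cycle at first, though the delay may level off. A plate that waited can thus resemble a clock mutant.

Plan backward from instrument availability. Sow each batch about six days ahead, finish entrainment on the growth plates, transfer late in the final light period, and begin measuring at dusk. Where a stay in the wells is unavoidable, make it brief and identical for all groups.

Analyze a fixed span of at least three cycles by FFT nonlinear least squares. The weakest seedlings return no RAE, so an ordinary average understates the damage. Give the failure percentage together with the inclusive mean, (sum of fitted RAEs + number of failures) / total seedlings, which rises as rhythms weaken.

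Evidence for the weakening rests largely on one reporter. Before assuming it holds in constant light, without sucrose or in larger vessels, compare controls of equal final age after zero to three cycles.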